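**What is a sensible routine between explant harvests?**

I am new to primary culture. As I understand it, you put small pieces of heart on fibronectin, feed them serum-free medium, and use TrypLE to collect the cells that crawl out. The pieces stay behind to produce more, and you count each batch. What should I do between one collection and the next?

**Best answer:** Treat renewing the fibronectin as the last step of each harvest. The enzyme that releases the cells probably takes the coating too. Serum would bring new attachment proteins, but defined medium may not. If you just wash and feed, a normal first batch can be followed by very poor ones even though cells are still emerging.

Wash with calcium- and magnesium-free saline, then use 1× TrypLE Select at 37°C for no more than about eight minutes. Dilute, collect and rinse gently. Next, flood the surface and tissue with 10 µg/mL fibronectin in saline for 30 minutes before changing to complete medium. You can instead put the same concentration directly into the fresh medium. Harvest again near confluence, usually after a week.

Meanwhile, look for spreading cells. If they huddle around the pieces, question the surface before discarding the tissue.

Support for this is modest, and some setups do well without it. Splitting your tissue between recoated and untreated dishes will show how much it matters in yours.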